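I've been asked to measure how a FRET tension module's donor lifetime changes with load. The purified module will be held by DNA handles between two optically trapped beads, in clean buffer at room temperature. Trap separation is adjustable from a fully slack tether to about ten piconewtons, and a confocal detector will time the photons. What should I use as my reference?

Everything will be measured from one unloaded state, so I should ask whether producing that state changes anything besides force. A stand-in that shifts the signal the way the stimulus does will conceal part of the response. In embryos, people unload sensors by deleting an anchor. That usually shortens lifetime, but two mouse nuclear envelope controls read longer than their intact sensors, possibly through changed conformation or stray attachments.

That problem needs a separate, altered construct, and I won't have one. Bringing the beads together unloads the very molecule I'm about to pull, with its handles and buffer unchanged. There's no tissue to add autofluorescence, either.

I'll use the slack tether as my reference, as usual. For each molecule, I'll record its slack lifetime, step up the force, and plot the lifetime increase against load.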